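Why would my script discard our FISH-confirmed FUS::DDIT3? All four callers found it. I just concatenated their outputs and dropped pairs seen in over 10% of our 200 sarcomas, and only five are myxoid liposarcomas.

Pooling has probably inflated its frequency. After concatenation, one noisy caller's false calls in other sarcomas can make a real fusion look like a common artifact. You may also be counting rows: five patients times four callers already gives 10% of 200, although the true frequency is only 2.5%.

To tell which, pull every FUS::DDIT3 row from the unfiltered table and count distinct patients, overall and per caller.

- If there are over 20 patients, mostly from one caller, filter on agreement before frequency. Count a patient only when at least two callers agree in one sample, tuning that threshold on confirmed positives.
- If there are about five patients but over 20 rows, collapse to one record per patient and gene pair. Keep breakpoints and caller support in separate columns.
- If there are 20 rows or fewer, check for >= instead of >, a wrong denominator, or loss at another step. Print the surviving rows after each filter.
- If callers agree in over 20 patients, check sample labels, then look for shared mismapping, contamination or index hopping. Weak calls sharing a strong positive's exact junction and batch suggest leakage.

Once it's fixed, rerun the whole cohort, since other true drivers, such as EWSR1::FLI1 or SS18::SSX1, may have gone the same way. Exempt established drivers from automatic recurrence filtering and send them for review, because a real fusion can exceed 10% whenever its subtype is common in your cohort. Keep this FISH-confirmed case as a test for future script changes, also running it without the exemption to see how an unlisted driver would fare.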